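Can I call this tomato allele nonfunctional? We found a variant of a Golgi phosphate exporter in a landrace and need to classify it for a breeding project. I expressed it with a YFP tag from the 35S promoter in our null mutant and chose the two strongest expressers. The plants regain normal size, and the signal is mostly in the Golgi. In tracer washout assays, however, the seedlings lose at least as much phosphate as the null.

That label could condemn a healthy allele. Heavy overexpression can raise efflux as much as deletion does, probably through a small pool at the plasma membrane. Restored growth and mostly Golgi fluorescence do not exclude this. Repeat the washout with at least two native-promoter lines whose transcript levels are near wild type, including wild-type and null controls. If efflux returns to normal, the variant is functional. Handle 35S as its own experiment by comparing it with empty vector in wild-type leaves, where extra release would indicate a gain of function.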